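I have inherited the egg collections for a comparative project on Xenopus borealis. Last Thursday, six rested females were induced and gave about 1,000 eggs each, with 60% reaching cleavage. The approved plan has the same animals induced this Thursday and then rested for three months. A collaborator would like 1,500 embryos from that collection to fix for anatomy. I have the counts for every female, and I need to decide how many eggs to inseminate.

The usual forecast would shrink the clutches and keep cleavage at 60%, giving 2,500 eggs to inseminate. Its flaw is that it may put the loss in the wrong place. Rested Xenopus laevis females lay about as many eggs when re-induced after seven days, since their ovaries hold oocytes at all stages. Any shortfall is more likely in fertilisability, so one plans on about two-thirds of the earlier cleavage.

That drop is less certain than the steady yield even in laevis, and I cannot assume either holds for borealis. I will use them only as provisional guesses.

Eggs needed = target / (0.65 × first cleavage proportion), so 1,500 / 0.39 gives about 3,850. I will have dishes ready for all 6,000 possible eggs, keep clutches separate, score early and fertilise more if required. I will not promise the number yet.

To get values for this species, I will count eggs and score about 200 per clutch in both sessions over several cycles, then calculate second-to-first ratios of the means. Rested females fertilised alongside with the same sperm will expose bad days.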